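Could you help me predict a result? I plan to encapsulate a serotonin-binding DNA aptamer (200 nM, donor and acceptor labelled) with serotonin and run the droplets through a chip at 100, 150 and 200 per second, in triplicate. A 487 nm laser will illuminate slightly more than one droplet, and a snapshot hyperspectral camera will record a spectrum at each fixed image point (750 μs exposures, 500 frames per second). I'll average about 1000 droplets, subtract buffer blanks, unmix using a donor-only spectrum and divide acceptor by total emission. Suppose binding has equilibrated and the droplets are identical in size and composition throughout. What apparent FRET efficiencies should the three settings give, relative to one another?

Ratiometric FRET was developed on stationary, uniform solutions. It assumes that donor and acceptor light come from the same material at the same time, and that illumination changes the dyes little. The question is whether moving droplets keep those properties.

Motion blur is the obvious concern. Droplets arrive every 10, 6.7 and 5 ms, so each advances about 7.5%, 11% and 15% of the droplet spacing during an exposure. That blurs the image, and could distort spectra in an instrument that scans wavelengths or relies on a stationary object to define its spectral axis. Here, however, all wavelengths are recorded together at fixed image points. A droplet edge crossing a point changes donor and acceptor intensities by the same factor, which cancels in the ratio. Because the contents are uniform, blurring only mixes identical spectra, along with some oil background that the blanks account for.

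Photobleaching could also matter, since slower droplets receive up to twice the light dose. Each is illuminated only once, though, for roughly 5 to 10 ms. Shifting the ratio appreciably would require several percent of the acceptor to bleach in that time, whereas common dyes under illumination spread across a whole droplet usually take seconds or longer to fade. Only unusually intense excitation would make this important.

The three settings should therefore give essentially the same apparent FRET efficiency, within replicate scatter, with no systematic trend from 100 to 200 droplets per second. Averaging 1000 droplets takes about 10, 6.7 and 5 seconds, so the fastest setting collects fewer frames and may be slightly noisier. Direct acceptor excitation and unequal quantum yields or detection efficiencies can offset the apparent value from the true efficiency, but they do so equally at all three rates.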